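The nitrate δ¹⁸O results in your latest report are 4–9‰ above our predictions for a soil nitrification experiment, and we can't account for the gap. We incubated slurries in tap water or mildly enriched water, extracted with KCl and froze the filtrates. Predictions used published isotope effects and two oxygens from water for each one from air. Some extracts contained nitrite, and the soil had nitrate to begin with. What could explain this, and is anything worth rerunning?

My best bet is oxygen exchange between nitrite and water, which the 2:1 rule omits. It pulls nitrite towards about 14‰ above the water, erasing the light kinetic signature. In order, I'd check:

- Exchange should steepen the slope of new nitrate δ¹⁸O against water δ¹⁸O beyond two thirds. If so, add an exchange term.
- Original nitrate matters most where production was small. Subtract it by mass balance using time-zero extracts, before calculating that slope.
- Nitrite can distort the measurement or oxidise during freezing. Suspect it if the gap tracks nitrite concentration.
- Denitrification would raise δ¹⁵N too, and needs better aeration.

Rerun a few high-nitrite and nitrite-free extracts with and without sulfamic acid, plus a KCl blank and standards in KCl. Nitrate formed in storage will remain, so next time remove nitrite before freezing.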